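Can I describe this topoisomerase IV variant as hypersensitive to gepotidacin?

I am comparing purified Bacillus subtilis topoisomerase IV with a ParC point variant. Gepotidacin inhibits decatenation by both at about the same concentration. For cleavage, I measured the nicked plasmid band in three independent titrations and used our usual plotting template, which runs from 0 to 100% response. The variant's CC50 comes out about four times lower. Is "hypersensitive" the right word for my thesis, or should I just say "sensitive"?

Neither word is justified yet. Your template probably stretches each curve to the same height, so a faint band that saturates early looks better than a strong band that saturates later. Your variant could even be resistant. The decatenation result cannot exclude this, since blocking turnover does not require trapping many cleavage complexes.

Here is how to settle it.

1. Look at the drug-free controls to make sure the variant is properly active. Confirm that both proteins were used at the same concentration with the same amount of plasmid, and extend any series that was still climbing.

2. Go back to the raw intensities. Nicked plasmid is the right product for gepotidacin, which mainly induces single-stranded breaks, but plot it as a percentage of the DNA you put in. View both enzymes on one axis. This is the change most likely to alter your conclusion.

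3. Refit using cleavage = baseline + A × c^h / (CC50^h + c^h), where c is gepotidacin concentration and h is the Hill slope. A is the net maximum. Use separate no-drug baselines, because background can reach a tenth of the DNA or more and could make up most of a weak signal.

4. Work out A(variant)/A(wild type) for each titration and report the mean with its uncertainty. If the variant's curve is nearly flat, your fourfold shift may be fitting noise.

5. Use "sensitive" if the plateau and potency are both maintained. Use "biochemically resistant" if the plateau has fallen sharply, say fivefold or more, or the refitted CC50 is markedly higher. Smaller losses are partial responses. Few variants have been characterised this way and no cutoff is validated, so print the ratio beside the label.

If you cannot recover the intensities, write "potency retained, classification undetermined". If otherwise identical strains are available, compare their responses, but remember that gepotidacin also targets gyrase. Normal susceptibility in cells would not prove that your topoisomerase IV is sensitive.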